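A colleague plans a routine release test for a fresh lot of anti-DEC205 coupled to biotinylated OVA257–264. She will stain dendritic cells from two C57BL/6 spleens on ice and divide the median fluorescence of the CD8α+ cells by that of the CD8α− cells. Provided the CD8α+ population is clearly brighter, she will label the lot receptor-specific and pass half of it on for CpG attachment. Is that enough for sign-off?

The cargo is the minimal ovalbumin epitope, which gives this conjugate a DEC205-independent grip on both subsets, even at ice temperature. CD8α+ cells still come out brighter, so her test would pass a lot with off-target binding.

She should rebuild the reagent as a genetic fusion to full-length antigen, or use a 36-residue peptide that includes OVA257–264 and OVA323–339. Either restores selective staining.

The release criterion also needs replacing. At 30 nM, the product should reproduce the bare antibody's subset pattern, an identically loaded isotype should stay at background, and 15 minutes of pretreatment with 100 µg/ml unlabelled anti-DEC205 should abolish binding. Pretreating separately with 15 µM free unmodified peptide probes any residual peptide contribution.

Approval cannot carry over to the CpG half, since phosphorothioate CpG 1668 makes even the fusion bind off target. That material needs its own matched isotype and a tube pretreated with 5 µM non-stimulatory phosphorothioate oligonucleotide, although failure to block won't clear the CpG. I recommend changing the antigen format and assessing the two products separately.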